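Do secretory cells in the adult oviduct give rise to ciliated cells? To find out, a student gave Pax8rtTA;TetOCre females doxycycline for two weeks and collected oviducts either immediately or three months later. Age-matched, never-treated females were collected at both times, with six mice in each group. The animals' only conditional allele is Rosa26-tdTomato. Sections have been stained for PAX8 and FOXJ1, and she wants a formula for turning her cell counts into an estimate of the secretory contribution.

A red cell arises either from recombination during treatment or from recombination without drug, in that cell or an ancestor. The first question is whether events outside the oviduct could also shape the data.

They can when the driver controls a growth-promoting allele. Pax8rtTA;TetOCre recombines thymic epithelium without doxycycline, even with a clean oviduct, and RB family inactivation then produces lethal thymic enlargement. Such work requires untreated thymus, along with any other tissue the mutation could damage. Here Cre can switch on only a fluorescent protein. Red thymic cells gain no growth advantage and do not enter the oviduct counts, so the ordinary comparison of treated and untreated oviducts is sufficient.

Let U be the fraction of a cell type labeled without drug. If treatment labels a fraction E of the remainder, the treated fraction is

T = U + (1 − U) × E,

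which rearranges to

E = (T − U) / (1 − U).

Now suppose that a fraction q of ciliated cells is replaced from secretory cells during the chase. The newcomers carry label at the starting secretory frequency S, while the others retain the starting ciliated frequency C0. The final ciliated frequency is therefore

C1 = q × S + (1 − q) × C0,

and so

q = (C1 − C0) / (S − C0).

Apply this in five steps.

1. In each mouse, count red and total cells separately for the PAX8-positive and FOXJ1-positive populations, using matched oviduct regions.
2. Average the fractions across mice within each group.
3. Calculate E for each cell type and time, using the corresponding untreated group.
4. Insert those corrected values as S, C0 and C1.
5. Obtain an interval for q by resampling whole mice.

Provided labeled secretory cells are representative and induction stops promptly after withdrawal, a value of q clearly above zero supports a secretory origin. The sections already in hand are enough for this calculation.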